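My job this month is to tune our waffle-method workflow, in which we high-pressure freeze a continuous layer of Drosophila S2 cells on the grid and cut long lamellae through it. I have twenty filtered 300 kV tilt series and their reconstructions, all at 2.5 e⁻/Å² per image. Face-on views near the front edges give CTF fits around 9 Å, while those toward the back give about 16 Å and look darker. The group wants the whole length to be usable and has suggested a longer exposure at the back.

The back positions are darker under the same illumination, which suggests that these lamellae thicken away from the front edge. A thicker region covers more defocus values, and that probably blurs away its outer Thon rings. Waffle preparation does nothing to change this. Within about 1–9 e⁻/Å², a longer exposure should make the software more confident without carrying a face-on fit much further.

I need real thicknesses, so I'll measure them in all twenty reconstructions. Beside each I'll list the face-on image's fitted resolution and, separately, its score. Plotting resolution against thickness will show how thin the back must be to approach 9 Å. Then I'll ask for more even polishing to that value, using 180 nm as a rough ceiling until I have it. Wherever we can't achieve that, we should collect nearer the front.

Position could affect other things too, and a correlation won't prove the cause. My test is whether the next lamellae are thinner at the back and fit further there. Any exposure comparison must use equally thick spots.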